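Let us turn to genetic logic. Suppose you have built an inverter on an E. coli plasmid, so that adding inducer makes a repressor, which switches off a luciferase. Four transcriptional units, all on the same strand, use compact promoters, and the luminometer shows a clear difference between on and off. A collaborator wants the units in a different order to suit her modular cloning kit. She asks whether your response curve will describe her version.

It may not, even though the circuit diagram is identical. Reordering gives promoters new four-base scars, right where RNA polymerase contacts DNA upstream of the -35 box. One promoter may weaken tenfold while another barely changes, upsetting the balance between repressor and output.

Keeping the original junctions is the easiest protection. You might think of adding a spacer designed without motifs or structure, but such spacers alter expression unpredictably. You have to select one by measurement.

Connect each promoter to a fluorescent reporter, record its level in the original context, and test the new junctions. In the worst one, insert 36 random bases between scar and promoter. Screen about two 96-well plates by flow cytometry for clones matching the original level. Test regulated promoters induced and uninduced, with their regulator present. Retest and sequence the matches.

Consider doing this for every promoter, and give repeated promoters different spacers to limit recombination. The evidence covers only a few promoters, so finish by reordering the units and confirming that expression and the on/off ratio hold.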